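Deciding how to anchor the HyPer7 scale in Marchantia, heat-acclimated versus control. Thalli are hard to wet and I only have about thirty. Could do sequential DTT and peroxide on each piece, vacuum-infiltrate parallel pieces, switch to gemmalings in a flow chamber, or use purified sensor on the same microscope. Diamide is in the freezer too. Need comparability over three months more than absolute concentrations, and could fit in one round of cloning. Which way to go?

I'd switch to gemmalings in a flow chamber and run DTT then peroxide on each. They wet easily, cups supply plenty without sacrificing thalli, and individual endpoints absorb most instrument drift.

Use them at a fixed age, around three to five days, held under mesh. Record a baseline, perfuse 10 mM DTT to a plateau, wash thoroughly, then apply 10 mM peroxide. Confirm saturation with doubled doses in both treatment groups, and image everything at the same temperature. Keep settings fixed, and include unacclimated controls and a fluorescent reference slide every session.

Check that DTT lowers the ratio against mock in both groups. It can oxidise HyPer7 in leaves with altered redox balance, though Marchantia may differ. If it fails after acclimation, use an explicitly control-referenced scale, or ratios relative to control mock if the maxima differ.

If the phenotype requires mature thalli, use the same sequence on small pieces with 0.01% Tween 20 and gentle vacuum. Parallel pieces are the fallback if they won't survive both treatments, though they cost tissue and add scatter. Always read baselines before flooding the air chambers.

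Purified sensor tracks the microscope well but won't reproduce endpoints in cells. Diamide at 2 to 5 mM is only a cross-check if peroxide won't plateau, since it acts on thiols generally.

Spend the cloning round on peroxide-insensitive HyPer7 C121S with the same promoter and targeting, to expose heat effects unrelated to oxidation. Start it now, as clean gemma-derived lines can take two months.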